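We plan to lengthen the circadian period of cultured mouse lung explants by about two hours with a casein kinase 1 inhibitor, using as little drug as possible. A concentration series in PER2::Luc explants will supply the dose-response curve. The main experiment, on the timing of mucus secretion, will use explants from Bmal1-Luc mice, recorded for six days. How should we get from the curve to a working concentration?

The curve and the main experiment use different reporter lines. Each point on the curve is

response = mean period change with drug − mean period change with vehicle.

Subtraction removes a line's baseline period and handling effects, but leaves its drug sensitivity in the answer. Transferring a concentration therefore assumes that both lines respond equally.

That assumption fails for constitutive CRY1 induction in mouse suprachiasmatic slices. There, pCry1-Luc lengthens by up to about an hour more than PER2::Luc, and responds at a dose that leaves PER2::Luc unchanged. For an inhibitor in lung, a gap of any size or direction is only a risk to check.

Run both lines together with one drug stock at vehicle, the highest apparently inactive concentration, and the candidate concentration. Fit each explant's period before and during treatment, then calculate at each concentration

gap = Bmal1-Luc response − PER2::Luc response.

Borrow the curve if the gaps' confidence intervals exclude differences that would alter your choice. Otherwise, titrate in Bmal1-Luc and take the lowest concentration that adds two hours there.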